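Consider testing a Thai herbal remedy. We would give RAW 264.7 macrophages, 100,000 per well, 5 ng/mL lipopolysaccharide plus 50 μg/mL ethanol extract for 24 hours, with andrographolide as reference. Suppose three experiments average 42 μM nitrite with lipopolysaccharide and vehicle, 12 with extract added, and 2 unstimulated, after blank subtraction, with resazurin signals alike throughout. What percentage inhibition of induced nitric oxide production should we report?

Lipopolysaccharide induces nitric oxide synthase in these macrophages, and the short-lived nitric oxide they release is oxidised partly to nitrite, which accumulates in the medium. Nitrite at 24 hours therefore serves as a running total of nitric oxide output. Unstimulated cells contribute a little, so we subtract that baseline to isolate the induced portion.

Nitrite would also fall if the extract simply killed cells, and we might wonder about that with a crude preparation at 50 μg/mL. However, explaining a drop of this size would require losing roughly three quarters of the cells, which should be obvious in the resazurin readings. Those are alike throughout, so cell loss is not a credible explanation. The solvent is accounted for by our vehicle control.

The induced nitrite is 42 − 2 = 40 μM with vehicle and 12 − 2 = 10 μM with extract. Inhibition is therefore 100 × (40 − 10)/40 = 75%. Dividing the 30 μM fall by the uncorrected 42 μM would give about 71%, but that would count basal nitrite as part of the induced response.

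We should report that the extract at 50 μg/mL inhibited lipopolysaccharide-induced nitric oxide production, measured as nitrite, by **75%**, with no detectable loss of viability. We would calculate the percentage within each of the three experiments to obtain a standard deviation, and present andrographolide alongside it, calculated in the same way.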